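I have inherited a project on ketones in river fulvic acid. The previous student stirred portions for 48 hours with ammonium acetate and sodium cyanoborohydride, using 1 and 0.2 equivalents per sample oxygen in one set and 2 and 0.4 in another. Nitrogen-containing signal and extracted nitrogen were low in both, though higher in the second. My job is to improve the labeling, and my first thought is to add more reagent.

Would more reagent hurt? It can when the dose is already at or beyond the optimum, because labeling of natural organic matter can fall again with a large excess. But these doses are at most a fifth of the usual starting point, and both nitrogen measures rose with dose. This is ordinary underdosing, so adding more is right. I will move to 10 equivalents of ammonium acetate and 2 of cyanoborohydride, keep the 48 hours and the reagent-free controls, and acidify in the hood as usual because hydrogen cyanide can evolve.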